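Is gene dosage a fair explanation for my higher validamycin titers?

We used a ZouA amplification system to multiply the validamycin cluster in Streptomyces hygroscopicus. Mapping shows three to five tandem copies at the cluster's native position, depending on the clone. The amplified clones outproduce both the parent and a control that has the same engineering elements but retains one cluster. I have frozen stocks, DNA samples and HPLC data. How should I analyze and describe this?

Best answer: Yes, dosage is the reasonable interpretation, and the usual comparison will do.

The detail that matters is that your repeats are at the native position. Trouble arises when people deliver another cluster to a separate place, such as the ΦC31 site, because they alter its genomic surroundings as well as the copy count. A single transplanted cluster may rival the two-copy strain, or may offer no advantage whatever. Those experiments need a comparison strain with the native cluster deleted and one copy at the integration site before dosage gets the credit. There is little evidence on this and labs get different answers, so run that check in your own background if you ever switch to such a vector.

Amplifying in place largely removes the issue, so you can proceed as follows.

1. Measure copy number in your DNA samples against a single-copy gene outside the amplified region. Include harvest samples if you have them, since tandem arrays can contract.
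2. Make sure the HPLC data come from independent amplified clones grown alongside the parent and your unamplified control. If they were grown separately, repeat the fermentation from your stocks.
3. Plot every clone. Average replicate flasks within each clone, and compare the distributions instead of quoting the top producer.
4. Subtract the mean titer of the unamplified control from that of the amplified clones, and give a confidence interval. Compare the control with the parent as well, to show any effect of the engineering elements.
5. Plot titer against measured copy number. The relationship need not be proportional, since precursor supply can become limiting.
6. If you want supporting detail, track biosynthetic, regulatory and resistance transcripts during the run.

If the gain holds across clones, write that tandem amplification at the native locus increased validamycin titer, supporting a gene dosage effect under your conditions. You do not need to build a deletion or relocation strain for that claim.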